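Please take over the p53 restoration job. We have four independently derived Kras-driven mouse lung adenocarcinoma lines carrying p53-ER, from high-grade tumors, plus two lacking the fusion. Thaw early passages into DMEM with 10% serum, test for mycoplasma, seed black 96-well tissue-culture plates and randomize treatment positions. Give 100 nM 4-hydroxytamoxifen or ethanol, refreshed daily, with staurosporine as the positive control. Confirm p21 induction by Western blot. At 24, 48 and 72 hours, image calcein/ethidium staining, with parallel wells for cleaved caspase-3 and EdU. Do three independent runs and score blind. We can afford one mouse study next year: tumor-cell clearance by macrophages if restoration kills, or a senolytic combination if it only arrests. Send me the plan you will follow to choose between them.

Before choosing a mouse study, we need to know what these plates can tell us. Drug toxicity is an unlikely confounder at 100 nM hydroxytamoxifen, and the fusion-negative lines test for it. The p21 blot confirms that p53 is working, while four independent lines guard against an odd clone. Ethidium also catches death that bypasses caspase-3.

Daily feeding could remove dead cells, so slow killing might look weaker than the sudden staurosporine response. However, we have live-cell counts, caspase staining and EdU at three times. Substantial killing should appear as falling numbers, or as continued DNA synthesis without population growth, so this alone does not require a redesign.

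The larger risk is treating the dish as a stand-in for the tumor. Whether p53 arrests or kills depends on the other signals a cell receives. On plastic in 10% serum, cells have firm attachment, abundant nutrients and strong survival signals. In a high-grade tumor they face crowding, hypoxia and shortage, along with immune cells. All four lines could arrest cleanly in culture yet die in a mouse, though evidence that culture format shifts the outcome this way differs between labs. Vehicle controls would not expose that, because the environment changes the response to p53 itself, and repeating the run would only reproduce the bias.

Even true arrest would not establish a target for senolytics. Raised p21 and lost EdU at 72 hours could be a reversible pause, whereas that study depends on cells becoming senescent.

I will run the screen with two additions. First, we will repeat the comparison in spheroids under reduced serum and nutrients, with matched vehicle and fusion-negative controls. Second, we will treat for about a week, wash out the drug, and assess regrowth and senescence markers. Reproducible p53-dependent killing, including killing confined to spheroids, will select macrophage clearance. Only durable senescence without appreciable death in both settings will select senolytics, and reversible arrest will support neither. I am fairly confident that monolayers alone risk the wrong choice, but only moderately confident that spheroids will predict the tumor.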